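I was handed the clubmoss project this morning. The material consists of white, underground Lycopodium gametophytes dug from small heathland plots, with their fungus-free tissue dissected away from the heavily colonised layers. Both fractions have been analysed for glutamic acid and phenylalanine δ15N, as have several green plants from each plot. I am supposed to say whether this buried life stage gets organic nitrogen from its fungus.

Can I trust phenylalanine as a baseline? Probably not, because fungus-fed plants can enrich it by 10‰ or more while inheriting the fungus's high glutamic acid almost unchanged. Their difference would then mimic autotrophy.

I need two subtractions per amino acid: clean tissue minus the plot's green-plant mean, and clean tissue minus colonised tissue. I am looking for both compounds well above reference scatter, with phenylalanine leading in the second comparison. Clubmosses are an extrapolation and my fungal proxy is crude, so I would confirm with a tracer.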